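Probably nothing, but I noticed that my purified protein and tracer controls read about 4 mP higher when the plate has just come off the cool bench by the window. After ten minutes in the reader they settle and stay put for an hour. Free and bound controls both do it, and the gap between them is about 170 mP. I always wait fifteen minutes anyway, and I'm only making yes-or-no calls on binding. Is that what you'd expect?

Yes, that's what I'd expect. A cool solution is more viscous, so the tracer tumbles more slowly and the polarization reads slightly higher until the plate reaches reader temperature. Water's viscosity changes by about 2% per degree, so a few degrees can easily account for 4 mP. Both controls moving together and then holding steady for an hour fits that well.

The shift is only about 2% of your 170 mP window, and it has gone before you read, so it won't affect your binding calls. Keep the fifteen-minute wait and the free and bound controls on each plate, and carry on as you are.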